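A measurement that depends on an additional step can miss what is really there. Faecal culture finds gut bacteria only if they are shed, and mice can test negative for weeks while still carrying them. Nobody knows why, but culturing the gut contents reveals them. The negative describes only the route of detection.

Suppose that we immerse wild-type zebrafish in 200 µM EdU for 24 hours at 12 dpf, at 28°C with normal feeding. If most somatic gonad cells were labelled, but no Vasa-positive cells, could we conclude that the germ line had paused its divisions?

This evidence also arrives through an intermediate step, whose failure would mimic inactivity. The cases share a logic, with no common mechanism implied.

| Mouse | Larva |
|---|---|
| Bacteria persist | Germ cells divide |
| Shedding is required | Incorporation is required |
| False clearance | False pause |

The conclusion would be unsafe. At 8–13 dpf, germ cells can multiply unlabelled amid labelled soma, probably because they incorporate EdU poorly. Since labs report different outcomes, check by counting germ cells every two days from 8 to 14 dpf. Rising counts with no label indicate assay failure. Also stain for Vasa and phospho-histone H3 with tyramide amplification, scoring nucleus-wide signal. Plentiful positives would argue against a pause.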